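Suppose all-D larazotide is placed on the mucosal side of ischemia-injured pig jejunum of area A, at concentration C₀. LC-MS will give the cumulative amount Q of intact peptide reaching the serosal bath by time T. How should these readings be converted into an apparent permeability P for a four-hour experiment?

While the receiving concentration stays low, transport follows dQ/dt = P·A·C(t). Integration gives P = Q/(A·∫C dt), which reduces to Q/(A·C₀·T) only if the donor concentration is constant.

On this tissue, however, the D form loses its terminal glycines. Its half-life is somewhat over an hour, only about double the L form's. Assuming first-order loss, C(t) = C₀·exp(−kt), where k = 0.693/half-life. Therefore:

P = Q·k/[A·C₀·(1 − exp(−kT))].

Over four hours, ignoring that decay makes P too small by a factor of two to three.

Because survival differs between laboratories, k must be your own. Apply equal concentrations of D and L forms to matched tissue and tissue-free chambers, sample at 0, 30, 60, 120 and 240 minutes, and take k as the negative slope of ln C against time.

Uptake, adsorption or passage may contribute to k, so also measure products trimmed at each end and both. The principal D fragment lacks one N-terminal glycine, unlike the C-terminally trimmed L fragment.

If loss is negligible, use the simple formula. Otherwise use the integral, match the window to the half-life and test a range of donor concentrations.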